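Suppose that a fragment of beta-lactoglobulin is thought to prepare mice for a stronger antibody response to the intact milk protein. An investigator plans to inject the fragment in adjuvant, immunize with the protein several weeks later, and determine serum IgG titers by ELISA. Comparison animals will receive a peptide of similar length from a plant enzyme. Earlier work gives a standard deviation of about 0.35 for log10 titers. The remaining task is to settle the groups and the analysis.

The most important addition to this plan is a group given adjuvant without any peptide. Using the plant peptide as the sole reference assumes that it has no effect, yet an unrelated peptide can reduce subsequent titers by around half a log, or threefold. An ineffective fragment would then appear to work. This can happen even when database searches find no resemblance and priming alone induces no detectable antibodies or T cells.

**Design.** Assign animals concurrently to fragment in adjuvant, plant peptide in adjuvant, adjuvant alone, and buffer. The last group isolates the adjuvant's contribution. A second unrelated peptide is useful where feasible. Protein immunizations must be the same throughout.

**Numbers.** For 80% power, each group requires approximately 16s²/d² animals, where s is the standard deviation and d the log difference sought. With s = 0.35 and d = 0.5, this gives eight, before an allowance for multiple comparisons.

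**Analysis.** Let T, C and A denote the mean log10 titers after fragment, plant peptide and adjuvant alone. Then

T − C = (T − A) + (A − C).

The first term on the right is the gain from the fragment, and the second is the loss from the control. Fit an ANOVA, obtain Tukey confidence intervals, and back-transform with 10^difference.

**Interpretation.** Priming is beneficial only if T surpasses A as well as C. A low C beside similar values of T and A indicates control suppression. Imprecise estimates permit neither conclusion.

**Final assays.** Once immunization is complete, test for responses to the plant peptide and compare that group's antigen-specific cytokines with those after adjuvant alone. Also measure binding to the fragment and overlapping peptides, which can increase while the whole-protein titer stays level.

Control suppression rests on little evidence, and its mechanism and frequency are unknown. No standard correction can replace measuring A in the experiment itself.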